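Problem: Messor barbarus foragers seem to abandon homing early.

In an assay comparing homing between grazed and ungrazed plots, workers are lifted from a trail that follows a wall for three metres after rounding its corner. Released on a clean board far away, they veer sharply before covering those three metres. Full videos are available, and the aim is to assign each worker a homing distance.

Such tracks can arise when an ant switches to its route's next leg, which can happen without scent or landmarks after just 40–80% of the distance to the corner. Ending the measurement there would discard real homing.

Take bearings of the segments after the veer and check for clustering with a Rayleigh test. If they cluster and the mean's 95% confidence interval contains the corner-to-nest bearing, provisionally count them as homing, however short the first run. Scatter is consistent with search. This behaviour is known from Veromessor pergandei, so verify it in Messor before rescoring.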